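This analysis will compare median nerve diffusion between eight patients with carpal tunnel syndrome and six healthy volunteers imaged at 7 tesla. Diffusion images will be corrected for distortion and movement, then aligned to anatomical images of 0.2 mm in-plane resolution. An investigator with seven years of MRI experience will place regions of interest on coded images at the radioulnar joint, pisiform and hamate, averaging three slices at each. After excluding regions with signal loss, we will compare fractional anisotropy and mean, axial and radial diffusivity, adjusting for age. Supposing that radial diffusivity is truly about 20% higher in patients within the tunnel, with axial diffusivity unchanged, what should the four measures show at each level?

The four measures come from the same eigenvalues, so we can work out the expected pattern. Take rough healthy values of 2.1 for axial and 0.70 for radial diffusivity, in units of 10⁻³ mm²/s. Raising radial diffusivity to 0.84 moves mean diffusivity from 1.17 to 1.26 and fractional anisotropy from 0.60 to 0.52.

If you got a wrong answer despite good alignment and coded images, I would look first at what the diffusion voxels contain. The 0.2 mm resolution belongs to the anatomy, while diffusion voxels are probably around a millimetre across. A perfect outline can therefore include surrounding tissue, more so in thinner nerves. However, a nerve of roughly 10 mm² still has interior voxels, and tendon and suppressed fat contribute little signal. Fluid matters more: an extra signal fraction of roughly 10% in one group could rival your effect. That is unlikely across central regions, and it would tend to raise axial diffusivity too. Repeating the analysis without edge voxels would check it.

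I would next look at the noise floor, which can survive exclusion of obvious signal loss. Diffusion weighting attenuates signal most along the nerve, so noise can depress axial diffusivity, especially if healthy nerves are darker. This could create a small apparent axial increase in patients, but radial measurements retain much more signal and should preserve a 20% difference.

At the pisiform and hamate, you should therefore see radial diffusivity about 20% higher, mean diffusivity about 8% higher, fractional anisotropy lower by about 0.08, and axial diffusivity essentially unchanged. The radioulnar joint lies proximal to the tunnel, so your supposition does not fix its values. I would expect little difference there, or a weaker version of the pattern if swelling extends proximally. With fourteen people and age adjustment, radial diffusivity and anisotropy should separate best, while mean diffusivity may miss significance.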